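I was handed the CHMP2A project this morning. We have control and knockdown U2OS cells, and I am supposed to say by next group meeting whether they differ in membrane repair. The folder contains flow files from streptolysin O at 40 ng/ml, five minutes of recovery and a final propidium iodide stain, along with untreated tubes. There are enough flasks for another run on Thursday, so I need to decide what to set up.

My first instinct is to gate between the peaks and count bright cells. But slightly leaky cells would pass as healed, merely nudging the dim peak rightward or forming a shoulder. I'll gate at the live no-toxin peak's 99th percentile instead.

That gentle dose and long recovery could also let stragglers catch up. On Thursday I'll compare both lines across 50–300 ng/ml, chilling after one minute, then staining, with my gate held fixed.

This hasn't worked for every lab, so I'll check my own overlays and image attached cells.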